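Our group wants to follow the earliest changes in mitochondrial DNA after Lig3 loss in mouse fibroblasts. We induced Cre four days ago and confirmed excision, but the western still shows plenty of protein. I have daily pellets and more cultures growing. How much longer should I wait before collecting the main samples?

Assay those pellets before waiting longer. In chicken DT40 cells, ligation fails within two to three days of deletion while the band survives, so you could be missing the earliest changes. Give whole-cell extracts cohesive-ended linear plasmid, calculate products/(products + linear substrate), and compare with diluted uninduced extract. Collect as activity falls to its floor, before apoptosis rises. In DT40 this assay mostly detects LIG3, despite cellular repair by LIG1 and LIG4. Experience elsewhere is mixed, so establish your own timing and check specificity with ligase-deficient mouse extracts.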